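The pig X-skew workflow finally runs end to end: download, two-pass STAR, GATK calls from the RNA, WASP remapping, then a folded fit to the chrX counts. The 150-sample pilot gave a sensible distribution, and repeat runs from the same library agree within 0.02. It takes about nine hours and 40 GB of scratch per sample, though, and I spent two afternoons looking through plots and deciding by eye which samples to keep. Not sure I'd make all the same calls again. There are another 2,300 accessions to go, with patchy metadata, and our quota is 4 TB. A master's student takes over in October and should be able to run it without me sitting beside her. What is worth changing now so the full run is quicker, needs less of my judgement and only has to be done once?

Turn your judgement into coded rules first, including an autosomal control. Some public pig samples are imbalanced genome-wide, possibly from pooling or contamination, which reproducibly mimics skew. Run identical calling, filtering and fitting on the two autosomes closest in size to chrX, and reject samples if either reaches 0.60.

Use the pilot to confirm that autosomes typically give 0.50 to 0.60, and to set thresholds for informative genes, depth, interval width and contamination, starting around ten genes with ten reads per allele. Infer sex from XIST and Y expression, and identify duplicate animals by genotype. Flag females with low X heterozygosity for review, since extreme skew hides heterozygotes.

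Then profile the run. The likely savings are screening out males on a million reads, using one STAR pass with pilot junctions, and restricting GATK and WASP to chrX plus those two autosomes. Keep aligning genome-wide.

Delete intermediates automatically, retaining counts, variants, QC and subset CRAMs for refitting. Cap concurrency at 60 jobs, about 2.4 TB.

Confirm agreement with the pilot within 0.02, freeze versions, and have the student run 20 accessions from the README alone.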